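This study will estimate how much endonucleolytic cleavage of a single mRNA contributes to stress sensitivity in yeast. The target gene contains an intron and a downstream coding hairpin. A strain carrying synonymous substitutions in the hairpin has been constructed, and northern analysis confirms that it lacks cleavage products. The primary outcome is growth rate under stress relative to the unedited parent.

Conventional analysis attributes only the observed rescue to cleavage, which underestimates its role if the substitutions create a 3′ splice site that triggers decay. We will therefore screen the edited region for acceptor motifs and compare a small, functional, uncleavable in-frame deletion. We will also mutate the 5′ splice site, alone and with each allele. Added splicing will be suspected if this raises the substitution's weaker rescue to the deletion's level while doing little alone. The primary estimate will come from an allele showing no new junctions by RT-PCR.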